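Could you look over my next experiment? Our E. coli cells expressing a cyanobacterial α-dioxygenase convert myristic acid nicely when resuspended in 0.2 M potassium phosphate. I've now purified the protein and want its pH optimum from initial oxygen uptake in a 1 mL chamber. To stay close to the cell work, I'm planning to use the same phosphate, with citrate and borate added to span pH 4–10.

Keep phosphate for the cells, but take it out of the purified enzyme assay. Cells probably protect the enzyme by regulating their internal phosphate, whereas free α-dioxygenases can be far less active in it. Your mixture could therefore depress every point and make a tolerant enzyme appear to need one particular pH.

Build the profile from three unmixed buffers at a final 0.1 M, with acetate spanning pH 4–6, Tris–HCl spanning 7–9 and glycine–NaOH spanning 9–10. Set aside PIPES, HEPES and MOPS as possible inhibitors too.

Anchor the series at 25 °C in Tris at pH 7, using 2 mM substrate plus 1% Triton X-100. Read the pH at both ends of each reaction. Assay the two pH 9 buffers back to back and keep their curves distinct. Interpret the acidic end cautiously, as myristic acid dissolves poorly there.

We know this pattern from just a handful of enzymes. To test yours, add rising amounts of phosphate to the anchor reaction, with controls of equal pH and ionic strength. A progressive decline beyond replicate noise rules phosphate out.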